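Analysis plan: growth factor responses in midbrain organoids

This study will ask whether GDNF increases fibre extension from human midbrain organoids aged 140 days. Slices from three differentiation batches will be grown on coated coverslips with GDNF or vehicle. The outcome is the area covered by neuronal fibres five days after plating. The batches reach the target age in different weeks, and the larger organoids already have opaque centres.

Each batch will remain intact until its own plating date, when it will be sectioned at 200–250 µm, incubated for 1–3 hours, and placed on coverslips. Cutting all batches together in advance would be convenient and would reduce necrosis. However, several days in suspension can prevent attachment, so the later batches could yield little data.

Eligibility will depend on a healthy rim. A central hole will not justify exclusion, because necrotic tissue commonly separates from an outer ring that still adheres and extends fibres.

We will log cutting and plating times and score attachment at the medium change on day two. Detached slices will be reported by treatment as attachment failures, separately from attached slices with no growth. If losses are frequent, we will examine the logged intervals before altering the coating. Neuronal and astrocytic stains will distinguish the outgrowth, and neuronal area will be compared between treatments within each organoid.

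The basis for this schedule is descriptive and may not extend to midbrain tissue. Any proposed holding period must first be checked against freshly cut slices from the same differentiation.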